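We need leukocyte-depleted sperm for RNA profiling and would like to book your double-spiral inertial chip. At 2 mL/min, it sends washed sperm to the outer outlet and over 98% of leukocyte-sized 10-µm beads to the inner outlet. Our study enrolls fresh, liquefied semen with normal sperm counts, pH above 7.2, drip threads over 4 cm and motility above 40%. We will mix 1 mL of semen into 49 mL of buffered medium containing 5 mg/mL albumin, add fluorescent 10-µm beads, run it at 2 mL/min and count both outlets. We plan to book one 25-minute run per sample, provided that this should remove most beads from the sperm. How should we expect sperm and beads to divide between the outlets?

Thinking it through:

The chip's 98% figure comes from washed sperm in a watery medium. There, inertial lift holds the 10-µm beads near the inner wall, while the circulating flow in the bends carries the smaller sperm outward. Your samples will still contain seminal plasma, so the question is whether fiftyfold dilution restores that balance.

Crowding should be harmless. Even 100 million sperm per milliliter becomes 2 million, far below one percent by volume. Swimming is also negligible, at tens of micrometers per second against a flow thousands of times faster. Albumin is a compact protein, and 5 mg/mL raises viscosity by only a few percent.

The drip threads are more troubling. Normal liquefied semen falls in drops, and threads beyond 2 cm are abnormal, so your 4 cm criterion selects hyperviscous, elastic samples. Dilution will bring their viscosity close to that of the medium, but the long molecules that form threads can remain elastic at low concentration. At 2 mL/min, a channel a few hundred micrometers across has shear rates around ten thousand per second. Multiplying by a relaxation time of just a tenth of a millisecond gives about one, the level at which elastic effects become appreciable. Elastic lift pushes particles away from the wall, where the circulating flow can sweep them outward. That could dislodge the beads from their inner position while leaving the sperm heading much where they did before.

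I would therefore expect most sperm at the outer outlet, with a substantial risk that many beads follow them, possibly most in the stringiest samples. I am fairly confident that removal will fall short of 98%, though thread length cannot tell me by how much. Before booking one run per sample, add a wash that pellets the diluted cells and replaces the supernatant with fresh medium. Then add the beads and confirm the split on a few of your stringiest specimens.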